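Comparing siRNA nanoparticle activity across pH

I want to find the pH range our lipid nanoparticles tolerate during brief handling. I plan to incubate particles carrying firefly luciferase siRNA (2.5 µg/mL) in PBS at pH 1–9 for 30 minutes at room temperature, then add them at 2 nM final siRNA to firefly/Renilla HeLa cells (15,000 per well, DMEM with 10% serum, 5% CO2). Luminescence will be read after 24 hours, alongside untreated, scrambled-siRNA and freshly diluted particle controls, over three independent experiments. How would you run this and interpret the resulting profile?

My first thought is whether the incubation buffer could affect the cells directly. At 2.5 µg/mL, the siRNA is roughly 190 nM, so reaching 2 nM means nearly a hundredfold dilution. Even the pH 1 sample adds only about 1 mM acid to medium containing around 44 mM bicarbonate. Carryover would need to be many times larger to matter, and pH 9 PBS contributes less still. Renilla would also flag general toxicity.

PBS buffers poorly far from neutrality, so I'd measure the pH after adding particles. Dilution into medium will reverse simple lipid protonation, which means I'm measuring lasting functional damage, just what matters for handling.

I'd run it as planned, staggering the incubations to keep each at 30 minutes and adding equal volumes, about 1 µL per 100 µL of medium, through a freshly made medium premix. I'd normalise firefly to Renilla, express that relative to untreated cells, and confirm that scrambled siRNA is inactive. Knockdown matching fresh particles marks a tolerated pH, while weaker knockdown with steady Renilla indicates lost particle activity. A flat profile is also credible, and would mean that activity at 2 nM survives 30 minutes throughout the range, without establishing that particle structure is unchanged.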